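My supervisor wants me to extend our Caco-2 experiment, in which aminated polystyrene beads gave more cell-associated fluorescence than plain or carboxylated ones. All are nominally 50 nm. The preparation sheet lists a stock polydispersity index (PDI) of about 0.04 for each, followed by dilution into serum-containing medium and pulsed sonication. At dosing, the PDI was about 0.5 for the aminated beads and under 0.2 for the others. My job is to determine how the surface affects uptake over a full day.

What stands out is that a stock with a PDI of 0.04 was sonicated, and nobody sized it between dilution and sonication. It had almost nothing to break apart. Sonicating aminated beads in medium with serum can produce aggregates even when the other surfaces tolerate it, so our fluorescence difference might partly reflect altered delivery. Charge loss in serum would not settle the matter, because nearly neutral beads can remain mostly single at first.

My first task is to supply the missing measurement. For every surface, I'll take two samples from one dilution, vortexing one and sonicating the other, and read them immediately with a medium blank. Broadening confined to the sonicated sample means that step goes. Two poor samples would send me back to the medium, concentration and stock.

I'll rerun uptake once the gentlest workable handling reliably gives each type a bead-sized peak, a PDI near or below 0.2, and mostly singles by electron microscopy. The aminated suspension gets made last, and I'll size everything again at 24 hours to account for slow clustering.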